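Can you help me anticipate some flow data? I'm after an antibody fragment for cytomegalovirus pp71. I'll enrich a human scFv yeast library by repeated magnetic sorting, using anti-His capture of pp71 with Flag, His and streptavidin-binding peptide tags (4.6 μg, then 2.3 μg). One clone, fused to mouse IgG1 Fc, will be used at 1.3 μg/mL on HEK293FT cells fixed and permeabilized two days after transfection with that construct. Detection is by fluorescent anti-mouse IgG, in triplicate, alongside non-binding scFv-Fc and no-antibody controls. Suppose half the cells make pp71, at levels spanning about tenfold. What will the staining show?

The first thing I would consider is what else your yeast encounter during sorting. The beads and anti-His antibody are present in every round, and the antigen carries three tags, so any of these can select binders. A bead or capture-antibody binder would leave your cells unstained. You describe no depletion step, so check that the chosen yeast clone binds soluble antigen and does not bind the capture reagent alone. A tag binder is more deceptive, because your transfected cells carry the same tags and would stain just as they would with a pp71 binder. The much larger pp71 portion offers more epitopes, which favours a real binder, but exposed tags are credible targets and neither of your controls excludes them.

Fixation and permeabilization could also alter the epitope or wash out a weakly bound antibody. Your 1.3 μg/mL is roughly 12 nM, which is modest for an unmatured scFv, but the Fc makes it bivalent and overexpressed, immobilized antigen favours retention. I would expect reduced brightness more readily than complete loss. Since pp71 is largely nuclear, use a permeabilization that gives nuclear access. The mouse Fc and secondary should add little background, as HEK293FT cells lack appreciable Fc receptors and endogenous immunoglobulin.

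Provided the clone passes that antigen-binding check, I expect about half the cells to remain near the non-binding control and the rest to form a broad, brighter population spanning up to roughly a decade. The dimmest expressers may merge with the negatives, giving a shoulder and somewhat under 50% positive. Both controls should give a single low peak. That pattern would show recognition of the tagged construct. To call it pp71-specific, also stain cells expressing untagged pp71 and cells expressing an unrelated protein with the same tags: only the former should light up.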